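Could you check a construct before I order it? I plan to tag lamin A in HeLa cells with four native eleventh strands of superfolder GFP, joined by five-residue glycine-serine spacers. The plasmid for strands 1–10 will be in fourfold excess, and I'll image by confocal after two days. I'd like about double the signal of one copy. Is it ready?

Whenever a peptide is repeated, I ask whether the copies will stay available, since crowded material can clump and deliver much less than its amount promises. That requires units with a real tendency to stick together. The native mNeonGreen3A strand probably has one: four copies give only about 1.3 times the signal of one, so its tail needs trimming and the variants need screening as arrays.

Your strand comes from superfolder GFP, however, and its native repeats work with just the spacers and excess partner you describe. Expect at least double the single-copy signal, and on lamin A perhaps close to four times, which meets your target. Keep the full strand in all four positions and order the construct as designed.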